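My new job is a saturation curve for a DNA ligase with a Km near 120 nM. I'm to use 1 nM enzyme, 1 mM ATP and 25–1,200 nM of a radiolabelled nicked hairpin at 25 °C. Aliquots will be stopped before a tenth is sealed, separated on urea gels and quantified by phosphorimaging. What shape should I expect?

Running out of ATP is the obvious worry, but it exceeds even the highest DNA concentration some 800-fold.

More interesting is the high loading of a labelled molecule, since crowded reporters can suppress their own response. A fluorescent ligation beacon can lag above about 300 nM, possibly through quenching by its neighbours, and so mimic substrate inhibition. That artefact requires sealing to be read as brightening in solution. I'll be measuring radioactivity in separated strands, and neighbouring DNA can't delay radioactive decay.

I therefore expect the usual hyperbola, reaching about 90% of Vmax. The beacon's ceiling gives me no reason to shorten this series. I'll multiply fraction ligated by substrate concentration, divide by time and fit the full range.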